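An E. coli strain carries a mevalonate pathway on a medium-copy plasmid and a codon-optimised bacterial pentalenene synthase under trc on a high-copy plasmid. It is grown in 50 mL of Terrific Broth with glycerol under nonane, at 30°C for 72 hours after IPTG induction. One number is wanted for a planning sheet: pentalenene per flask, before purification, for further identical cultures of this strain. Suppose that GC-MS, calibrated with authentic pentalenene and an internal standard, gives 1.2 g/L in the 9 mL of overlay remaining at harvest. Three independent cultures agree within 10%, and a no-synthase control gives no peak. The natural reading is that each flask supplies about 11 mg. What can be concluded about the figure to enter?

The arithmetic is 1.2 mg/mL × 9 mL = 10.8 mg. The question is whether that product represents what another flask would supply.

Nonane is appreciably volatile over 72 hours at 30°C, so the overlay may have shrunk and concentrated the pentalenene. Multiplying the final concentration by the starting volume would then overestimate the yield. Here, however, both concentration and volume refer to harvest, so solvent loss is already accounted for. Some pentalenene may also have evaporated or stayed with the cells, but that affects the total synthesised, not the amount available in the overlay, and identical cultures should suffer similar losses.

The capacity of the overlay is not a limit. Pentalenene is a hydrocarbon that dissolves freely in nonane, and 1.2 g/L is less than 0.2% by mass. Nor is the amount implausible for the culture. Spread over 50 mL, 10.8 mg corresponds to about 220 mg/L, whereas Terrific Broth with glycerol supplies many grams of carbon substrate per litre. The 1.2 g/L figure therefore describes the overlay and should not be quoted as the culture titre.

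Misidentification and detector response are addressed by the authentic standard, the internal standard and the blank no-synthase control. Plasmid loss or pathway burden could curtail production during a long induction, but any such effect is already included in the harvest measurement. Agreement within 10% among three independent cultures indicates that it does not make the outcome erratic. Since the planned cultures use the same strain, scale and conditions, no extrapolation is involved, and purification losses lie outside the quantity requested.

The natural reading holds. The figure to enter is about 11 mg of pentalenene per flask, before purification.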